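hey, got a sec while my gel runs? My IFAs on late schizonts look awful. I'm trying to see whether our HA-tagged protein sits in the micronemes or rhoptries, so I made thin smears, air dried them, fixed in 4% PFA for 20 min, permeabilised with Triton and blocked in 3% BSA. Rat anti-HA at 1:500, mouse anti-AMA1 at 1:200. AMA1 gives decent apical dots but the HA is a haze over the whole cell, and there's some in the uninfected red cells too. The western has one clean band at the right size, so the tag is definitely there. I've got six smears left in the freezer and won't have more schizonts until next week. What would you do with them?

Signal in uninfected cells means background, probably from the anti-rat secondary or the fixation. I'd use three smears now and save three. Warm them sealed, then divide each with a hydrophobic pen after fixing.

- Fix one in PFA as before, and compare no anti-HA with 1:500 and 1:2000. Haze without primary implicates the secondary, or autofluorescence if an unstained patch glows too.
- Fix one in cold acetone and another in cold 1:1 methanol and acetone for two minutes, which often sharpens apical staining. Run the same comparisons.

Use a spun, highly cross-adsorbed anti-rat at 1:1000, ideally far red, so it won't detect your mouse antibody.

Stain the remaining three using the best condition, with AMA1 or a rhoptry marker such as RAP1. Next week, include untagged parasites.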